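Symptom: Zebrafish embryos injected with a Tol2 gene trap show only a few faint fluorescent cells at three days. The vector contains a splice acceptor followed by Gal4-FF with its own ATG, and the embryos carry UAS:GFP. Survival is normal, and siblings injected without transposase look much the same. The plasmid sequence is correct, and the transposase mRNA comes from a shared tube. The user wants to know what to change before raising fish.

Repeat the injection with fresh transposase mRNA. Similar results with and without transposase suggest that little integration is occurring, and degraded RNA is a common cause.

Dim embryos can indicate an inadequate activator when Gal4-FF lacks a start codon and must work as a fusion to the trapped protein. Such traps should use Gal4-VP16 by default. This vector supplies its own ATG, an arrangement in which Gal4-FF works well, so keep it and follow the routine checks.

1. Run the new mRNA on a gel and confirm a sharp band. Store it in single-use aliquots at −80 °C.
2. Calibrate the needle and deliver about 25 pg each of plasmid and mRNA into one-cell embryos.
3. Include a group without transposase and a group given a proven Gal4 construct.
4. Image all groups at three days with identical settings.

If the proven construct also fails, check injection technique and the reporter stock. If only the trap fails, repurify its DNA. Once transposase clearly increases fluorescence, raise the brightest healthy larvae.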